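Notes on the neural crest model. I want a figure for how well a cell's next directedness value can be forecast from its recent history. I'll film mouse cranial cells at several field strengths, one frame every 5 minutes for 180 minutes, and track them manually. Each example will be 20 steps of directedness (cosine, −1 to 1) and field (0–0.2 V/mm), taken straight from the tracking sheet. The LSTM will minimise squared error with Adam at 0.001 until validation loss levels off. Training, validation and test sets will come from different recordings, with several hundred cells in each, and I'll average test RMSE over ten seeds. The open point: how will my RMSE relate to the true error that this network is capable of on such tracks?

Test RMSE responds to unpredictable cell movement, tracking error and any shortfall in training. Unscaled inputs could cause such a shortfall, since directedness spans 2 units and field only 0.2. However, both are bounded and well suited to LSTM gates, and Adam adapts its step for each weight. A tenfold difference may slow learning of the field term, but training to a validation plateau should absorb most of that. Twenty directedness values also already carry much of the field's information, so any remaining penalty should be slight.

A low error could also arise with no learned field response at all. If directedness is measured from the starting position, successive values are similar, and repeating the last one would score well. That affects the biological interpretation, but the forecast error is still correctly measured. Overlapping windows cannot leak answers because the sets come from different recordings, and manual tracking noise is part of the tracks being forecast.

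With about 16 windows per cell and several hundred cells per set, the RMSE averaged over ten seeds should be close to the true error this network can achieve on such tracks. Standardising the inputs is unlikely to change it appreciably.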